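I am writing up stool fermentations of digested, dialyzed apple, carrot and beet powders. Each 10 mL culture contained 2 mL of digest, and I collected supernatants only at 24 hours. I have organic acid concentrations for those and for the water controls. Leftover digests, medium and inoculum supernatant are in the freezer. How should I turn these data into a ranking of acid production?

Assay those leftovers before you rank anything. Acids from a food or its digestion can survive dialysis, so an excess over water may have been there from the beginning. It could even conceal a decline.

1. Measure each acid in all three digests, the processed water, the medium and the inoculum supernatant.
2. Reconstruct each starting concentration as 0.2 × the digest concentration, plus the medium and inoculum concentrations multiplied by their own volume fractions. A digest containing 20 mM acetate, for instance, would contribute 4 mM without any fermentation.
3. Subtract the matching estimate from each endpoint, including the controls.
4. Subtract the control's change from each powder's change, and compare these net effects with their uncertainties.

Label the baselines as estimates, and never let one powder stand in for another. Close agreement among replicates is no reassurance, since they all received the same digest.

If a leftover is unusable, a repeat preparation is a weaker substitute. Failing that, give endpoints only, explain that production cannot be distinguished from carryover, and drop the ranking. Next time, sample at inoculation.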